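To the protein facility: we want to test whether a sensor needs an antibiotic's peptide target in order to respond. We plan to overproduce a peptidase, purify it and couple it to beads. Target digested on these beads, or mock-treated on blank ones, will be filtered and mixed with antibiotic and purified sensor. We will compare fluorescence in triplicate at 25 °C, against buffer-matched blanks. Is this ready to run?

Reply: You are inferring a molecule's role from the signal lost when an enzyme destroys it. In living cells that can mislead, because the enzyme may disturb other things too. Overproducing a target-consuming enzyme can halve a reporter's output nonspecifically, for unknown reasons, even in healthy cultures. Results differ between labs, so anyone using cells should check for a shift in half-maximal dose that drugs with other targets don't show.

That difficulty requires the enzyme and sensor to share a cell. Your sensor is purified, and the peptidase stays on the filter, so you are comparing intact and cleaved target in a defined mixture. Run the triplicates as planned, subtract the blanks, and read a loss of response as evidence that the sensor needs intact target.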